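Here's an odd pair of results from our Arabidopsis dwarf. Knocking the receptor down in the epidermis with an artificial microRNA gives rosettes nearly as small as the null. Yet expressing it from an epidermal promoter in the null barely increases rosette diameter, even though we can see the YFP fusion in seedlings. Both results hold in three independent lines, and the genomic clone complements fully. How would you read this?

The receptor is probably needed in the epidermis, and I would suspect the rescue construct before concluding that the epidermis is insufficient. In order of likelihood:

1. The promoter fades or is too weak in expanding leaves, which seedling YFP wouldn't reveal. Image leaves throughout rosette growth first, and if the signal drops, try another epidermal driver, such as CER6 in place of ATML1.
2. The fusion is inactive, unless your complementing clone carries the same tag. Test it under the native promoter, and switch to the untagged genomic coding region if it fails.
3. Inner tissues also need the receptor, and the microRNA may be spreading into them. If expression and fusion both check out, cross in a mesophyll-driven copy. Rescue only with both would support a requirement in both layers.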